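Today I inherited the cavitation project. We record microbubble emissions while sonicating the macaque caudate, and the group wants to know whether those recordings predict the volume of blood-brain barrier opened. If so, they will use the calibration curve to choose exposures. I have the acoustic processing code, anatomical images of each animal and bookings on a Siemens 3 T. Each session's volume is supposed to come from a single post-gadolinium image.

Most people would repeat the MPRAGE after contrast and count the bright voxels. But weakly enhancing gray matter blends into its surroundings there, so my small openings might read as zero. FLASH is the natural second choice, since its background is flatter, yet gadolinium is still circulating and bright vessels could pad my volumes. Either error would distort the curve.

What I need most is T1-SPACE, a T1-weighted 3D variable-flip-angle turbo spin echo. Its echo train drains signal from flowing blood while leaving leaky tissue bright. My plan is as follows.

1. I will collect MPRAGE for registration, plus any susceptibility or oxygenation scans, before injecting.
2. I will set SPACE to TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels over 128 × 128 × 96 mm. I will use transverse orientation, right-to-left phase encoding, prescan normalization and our 15-channel knee coil.
3. The vendor's T1 preset will supply train length, bandwidth and flip angles. Blurry pilots will call for a shorter train, and noisy ones for more averages.
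4. I will give 0.2 mL/kg of 0.5 M agent about 2.5 hours after sonication, pick the scan delay from repeated pilot images, and then freeze both intervals.
5. After registration, I will outline enhancement along the entire beam, including any in the putamen. Large vessels should be dark and the mirrored region free of similar foci. Three-plane viewing will help me reject slow veins and choroid plexus.
6. I will multiply the native voxel count by 0.125 mm³ and plot that against cavitation dose.

The gain in volume accuracy is unquantified, and other groups' results are mixed. Before fitting anything, I will add post-contrast gradient echo to early sessions, swap the order each time, and compare (target mean − mirrored mean) / noise standard deviation.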